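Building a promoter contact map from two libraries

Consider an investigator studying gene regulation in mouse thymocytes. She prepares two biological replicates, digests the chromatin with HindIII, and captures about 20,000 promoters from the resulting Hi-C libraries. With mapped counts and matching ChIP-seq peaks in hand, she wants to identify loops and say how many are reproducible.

Intersecting two call lists by fragment pair understates reproducibility. Each library contains a thin sample of ligation products, and the apparent summit of a loop moves with that sample. Expect exact agreement below 10% from ChiCMaxima, near 20% from CHiCAGO and up to about 50% from GOTHiC. These figures are not a quality ranking, as the most repeatable calls can be the least associated with active chromatin.

**Calling.** Discard trans and bait-to-bait contacts. In each replicate, fit a loess curve (span 0.05) to each bait's counts within 1.5 Mb, and locate maxima in sliding windows of about 20 covered fragments. Window size affects calling most, so repeat with 50, expecting fewer, better-supported calls biased toward short range. Retain maxima whose smoothed value exceeds the bait's geometric mean, exp(mean(ln count)), over covered fragments in the same 30 kb distance bin.

**Matching.** This stage determines how many shared loops survive. Measure the distance from every call to the nearest one for the same bait in the other replicate, and set a tolerance from the distribution. The usual starting value is 20 kb, about five HindIII fragments, which may lift ChiCMaxima agreement to a third or more. Keep calls supported within that distance in every replicate. Publish exact and tolerant rates together, with their denominators.

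**Checking.** The evidence for that gain is limited and laboratories disagree, so verify it locally. Superimpose quantile-normalized, smoothed profiles. For CTCF, H3K27ac and H3K4me1, divide the fraction of called other ends overlapping a peak by the corresponding fraction of all mappable non-bait fragments. Enrichment that holds or rises with tolerance is indirect support.

**Limits.** Matching at 20 kb cannot pinpoint an enhancer. Local maxima have no significance or strength score, and their sensitivity is unknown, so consult CHiCAGO at important loci. Tiled captures and ultra-long-range contacts require other methods.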